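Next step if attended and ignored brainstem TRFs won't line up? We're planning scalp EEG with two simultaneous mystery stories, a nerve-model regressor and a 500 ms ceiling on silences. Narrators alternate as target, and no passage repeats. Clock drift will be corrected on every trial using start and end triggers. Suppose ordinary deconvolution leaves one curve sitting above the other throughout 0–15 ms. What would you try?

Best answer: Synchronisation is the usual suspect, but your trial-by-trial correction takes care of drift.

A broad displacement beneath a narrow peak suggests a second, slower generator. Deconvolution can distribute such a generator's activity on both sides of zero, so a source that responds late seems to affect the earliest lags.

In your stories, that generator is cortex reacting to the beginning and end of each long silence. A 500 ms ceiling leaves those reactions large and sensitive to attention. Calling the upper curve an enhanced brainstem response would put the effect in the wrong part of the brain.

Extend the plot far into negative lags, where slow separation indicates contamination. Then list the silences above 490 ms for each narrator separately, combine the lists, and zero the EEG over all those intervals without deleting any time. Recompute both TRFs from this one masked signal, and read wave V only when the baselines match.

Change the no-repeat rule now, too. Alternating narrators still leaves you comparing different sounds, so have everyone hear each passage twice, attending once and ignoring once, with the order counterbalanced.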